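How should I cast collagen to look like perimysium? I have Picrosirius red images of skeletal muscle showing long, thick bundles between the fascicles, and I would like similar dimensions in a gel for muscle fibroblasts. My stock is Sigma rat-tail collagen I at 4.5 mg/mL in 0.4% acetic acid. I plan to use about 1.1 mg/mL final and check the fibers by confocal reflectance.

The usual recipe is to dilute, neutralize and warm the collagen, but that leaves a fine mesh, more like marrow than perimysium. Crowding it with polyethylene glycol (PEG) while it sets can give bundles on the scale you want.

The key choice is the PEG size, and you want 8 kDa. At equal fractional volume occupancy, meaning the nominal share of the solution filled by polymer coils, 35–300 kDa gives intermediate fibers and 1000 kDa gives short ones. That might reflect higher viscosity or the lower mass of PEG present.

1. Dissolve 8 kDa PEG in PBS at about 400 mg/mL. This aims for 200% occupancy in the stock and 100% after mixing. It assumes a hydrodynamic radius of 2.5 nm, so make a weaker and a stronger stock too.
2. Dilute your collagen to 2.25 mg/mL with 2× MEM and adjust it to pH 7.5 with NaOH.
3. Mix it 1:1 with each PEG stock, leaving cells out for now. Mix another portion with plain PBS for comparison.
4. Gel for 1 hour at 37 °C. Setting at 4 °C may not give the same bundles, though evidence is thin, and you can image a cold gel alongside to check.
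5. Wash twice with PBS and collect reflectance images.
6. Run the same ridge-detection analysis on the gels and your muscle sections, and compare widths and lengths.

Before the fibroblast work, measure stiffness. Bundled gels can be about five times stiffer, so a cell response cannot be credited to architecture alone. A useful low-crowding control is 400 Da PEG at matched osmotic pressure, but embedded cells still face osmotic stress, so check viability.

Start with the 8 kDa series and keep the concentration whose bundles come closest to your perimysium.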